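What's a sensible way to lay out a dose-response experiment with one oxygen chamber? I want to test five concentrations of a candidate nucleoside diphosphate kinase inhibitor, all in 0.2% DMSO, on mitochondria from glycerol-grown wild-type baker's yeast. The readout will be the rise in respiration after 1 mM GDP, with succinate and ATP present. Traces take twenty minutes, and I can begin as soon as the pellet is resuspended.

Every point on your curve will be divided by a control, and the natural place for that control is the very start of the preparation's life. If fresh material has a short-lived extra capacity, the control captures it, and everything measured afterwards looks suppressed.

These mitochondria can show just that. GDP can give about 2.3-fold stimulation in the first trace and about 1.25-fold from the next onward, a level that holds for hours. Loss of ADP bound to the kinase has been proposed as the reason, but not tested. Normalize to that first increment and even a useless compound shows about 80% inhibition at every dose, which you could mistake for great potency. No ordering of doses can balance out something that occurs once.

Set up the day like this. Use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, adding ATP before succinate to steady the baseline. Record an untreated GDP trace and report it apart from the curve. From 15–30 minutes later, run DMSO controls until two consecutive responses agree as closely as your repeats normally do, taking each response as the rate after GDP minus its own baseline.

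Now start the doses, in balanced order with DMSO traces among them, and define 100% from those interleaved controls alone. Replicate according to their scatter, since the full response will be only around 50 nmol O/min/mg. Make your last trace another DMSO control to show that 100% hasn't moved.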